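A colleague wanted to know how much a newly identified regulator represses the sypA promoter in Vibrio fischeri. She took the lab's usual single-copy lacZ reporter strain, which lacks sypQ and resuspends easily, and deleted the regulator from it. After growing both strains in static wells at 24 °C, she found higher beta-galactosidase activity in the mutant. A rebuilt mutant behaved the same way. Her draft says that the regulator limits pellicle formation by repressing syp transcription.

The draft's claim concerns cells that make the polysaccharide, and neither strain does. Blocking synthesis can itself create a regulator's apparent effect, producing something like a doubling where intact cells barely respond. Having the deletion in the control does not protect against this interaction, and rebuilding the mutant simply reproduces it.

She should assay the parent and regulator mutant with an intact syp locus, alongside her present strains. Static growth at 24 °C should stay, provided the pellicle phenotype appears there, since shaking can hide an effect. Each whole culture needs thorough dispersal before both the OD600 reading and the assay. Persistent clumps call for a protein measurement, because undercounted biomass inflates activity.

The paper should report the intact pair's ratio, confidence interval and absolute difference. The sypQ pair supplies a separate test, through the interaction term of a two-way ANOVA on log activity. If the intact ratio is near one, she should drop the claim and examine other outputs, such as cellulose. This distortion is documented for only one regulator and its mechanism is unknown, so her four strains must settle the matter here.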